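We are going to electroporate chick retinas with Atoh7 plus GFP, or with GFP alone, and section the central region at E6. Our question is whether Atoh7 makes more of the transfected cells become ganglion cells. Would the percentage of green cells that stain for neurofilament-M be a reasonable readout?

That percentage could rise simply because more cells become neurons. In central retina at E6, neurofilament-M labels precursors of all neuronal classes, so describe those cells as mixed, whatever their shape or location.

For a ganglion cell estimate, I would first try scoring green cells that are Islet1-positive and Prox1-negative, which removes horizontal cells. Early cholinergic amacrine cells also fit that profile at E6. Add a choline acetyltransferase stain, drop the cells it labels, and divide the remainder by all green cells for each construct.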